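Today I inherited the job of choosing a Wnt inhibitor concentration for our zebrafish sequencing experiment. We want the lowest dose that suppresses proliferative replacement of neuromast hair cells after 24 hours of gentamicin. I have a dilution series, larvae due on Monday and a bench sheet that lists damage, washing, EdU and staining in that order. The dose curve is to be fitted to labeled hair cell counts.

I should put 500 µM EdU in with the 200 µM gentamicin for the whole 24 hours, then chase for 48 hours without either. Precursors probably finish much of their DNA replication before washout, so later labeling could leave even inhibitor-free fish at background. My curve would then say little about regeneration. Before fitting anything, I need damaged fish without inhibitor to exceed siblings given only EdU. The evidence for this timing effect is slight, so I will also label one dish after washout to check it.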